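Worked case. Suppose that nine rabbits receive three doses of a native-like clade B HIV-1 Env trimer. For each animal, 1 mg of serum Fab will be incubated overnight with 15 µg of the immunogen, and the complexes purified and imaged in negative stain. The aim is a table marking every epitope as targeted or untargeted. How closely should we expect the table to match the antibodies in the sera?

One might first fear that there is too little Fab, but 1 mg is at the top of the conventional range.

Notice instead that a whole population of binders is being catalogued with a single bait. Although every member may recognize that bait, it doesn't follow that every member will be seen on it. The commonest or tightest binders probably dominate the picture at the expense of the others.

Here the bait is the immunogen, which accommodates all the strain-specific antibodies. We should therefore expect a table whose positives are sound but whose list may be too short. Conserved gp41 sites, such as the fusion peptide, are particularly liable to be wrongly marked untargeted. That is an observation about Env, and the evidence is too slight to supply a miss rate.

Because a related trimer can uncover these antibodies, prepare a second, separate complex for each rabbit under the same conditions. Use a stable, native-like trimer from another strain that the sera bind. Expect it to lose some apex or other gp120 responses, so keep both maps. Enter an epitope as targeted if either shows it, and replace "untargeted" with "not detected with these probes".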